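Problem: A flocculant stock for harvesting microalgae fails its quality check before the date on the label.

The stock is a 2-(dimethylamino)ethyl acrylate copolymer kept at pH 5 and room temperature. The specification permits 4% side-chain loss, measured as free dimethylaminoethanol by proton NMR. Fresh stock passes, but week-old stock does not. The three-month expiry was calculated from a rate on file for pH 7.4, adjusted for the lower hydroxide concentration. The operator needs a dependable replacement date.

The likely cause is the expiry calculation. Hydrolysis of this polymer is not proportional to bulk hydroxide. Moving from pH 7.4 to 5 cuts hydroxide about 250-fold, but expect hydrolysis to slow only six- or sevenfold at first and about twentyfold later. Neighbouring amines may be responsible, although this is unproven. Loss is also fastest at the start, so a long-term average makes a tight limit look safer than it is.

Reset the date using rates for the storage pH.

1. Convert the allowed loss L to a budget, B = −ln(1 − L). For 4%, this is 0.041. If a fraction x0 has already hydrolysed, subtract −ln(1 − x0).
2. Assign a provisional limit of B/k1, where k1 is the initial rate constant. About 0.016 per day at pH 5 gives two and a half days for intact polymer. This starting estimate applies near 5 mg/mL in deuterated phosphate saline at 22 °C.
3. To support longer storage, measure the released fraction x by NMR in the actual formulation. Sample immediately, several times on the first day, and daily for at least a week.
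4. Check the pH at each sampling, because the polymer can overwhelm a weak buffer. Prefer phosphate or citrate–phosphate to acetate.
5. Plot −ln(1 − x) against time. Fit an early slope k1 and a later slope k2, choosing the breakpoint t1 from the data. Expect it near one day.
6. Use the upper confidence bounds of both rates. If B ≤ k1·t1, the limit is B/k1. Otherwise, it is t1 + (B − k1·t1)/k2.
7. Confirm the date with a separate batch aged to expiry.

Expect a limit measured in days. Remeasure if you change the temperature, introduce a charged comonomer or store the polymer in a complex.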